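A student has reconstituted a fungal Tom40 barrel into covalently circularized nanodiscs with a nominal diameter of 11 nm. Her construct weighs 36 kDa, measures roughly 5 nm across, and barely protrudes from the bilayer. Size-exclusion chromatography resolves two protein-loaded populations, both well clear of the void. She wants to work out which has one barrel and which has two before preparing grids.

A column sorts by hydrodynamic size, so "more protein elutes earlier" holds only if adding protein enlarges the particle. We can work out whether it should.

A closed belt has a capped perimeter. Subtracting 2 nm from the disc diameter gives a 9 nm bilayer, whose area A is at most 64 nm². Each of n barrels occupies a footprint P, pore included, of about 20 nm². Lipids fill the remainder in two leaflets at a = 0.6 nm² each, which gives

N = 2(A − nP)/a.

One barrel leaves about 145 lipids and two leave about 80. The second therefore adds 36 kDa while removing roughly 45 kDa. Two barrels also need 10 nm of length, forcing an oval that encloses still less area.

The pair should thus be the more compact particle, and she should tentatively assign it to the later peak. It could even run alongside single barrels in a smaller scaffold, so such a standard cannot establish occupancy. This is a geometric argument with little direct testing, and she should confirm it with cryo-EM class averages of each population.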